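Check that each parent performs RIP

When you measure mutation rates across a fungal sexual cycle, or use repeat-induced point mutation (RIP) to mutate a duplication, abundant RIP in the progeny does not show that both parents perform it. In Neurospora crassa, the genome of the wild isolate FGSC2225 (Mauriceville) shows very little RIP even with a proficient partner. It gains about 5 point mutations per cycle, against a proficient average of about 135, and nearly all mutations in the cross arise in the partner's genome. Averaging the two parents then gives roughly half the proficient parent's rate. A duplication placed in FGSC2225 may also escape mutation.

The cause is probably a natural defect in rid, a gene needed for full RIP. However, mating type and strain background also differ, and fewer RIP-prone repeats, or repeats that map poorly to the reference, could lower the count.

Establish competence for each parent separately. If you have sequenced parents and progeny, assign each mutation to its parental genome, and look for clustered C-to-T or G-to-A changes in well-covered duplicated sequence. Proficient strains vary widely, so unequal totals alone do not show deficiency. If one parent contributes almost none of these changes across many asci, exclude its genome from the typical rate and report it separately. Give the proficient parent's own mutations per ascus without halving them.

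Build duplications meant for RIP in a background already proven proficient. If you need another strain, cross it and a proven strain of the same mating type, each carrying the same duplication, to one proficient partner. From each cross, sequence the duplication in 10 to 20 progeny that inherit it. Similar RIP in both means your strain is usable, much less than in the control indicates a deficiency, and RIP in neither is uninformative. If your strain is deficient, first try crossing the duplication into a proficient background. Confirm RIP activity in the resulting strain, since an intact rid sequence may not be enough.

The low rate in FGSC2225 applies to its native repeats. Don't assume that it carries over to engineered duplications, every partner, reversed male and female roles, other rid alleles or other wild isolates.

Averaging is still right when both parents are proficient, or when you want the number of new mutations an average spore inherits from one particular cross. Vegetative mutation rates need no such check, because RIP is confined to the sexual cycle.

If both parents are proven proficient, proceed as usual. Otherwise, test the unproven parent before counting it in a typical rate or trusting it with a duplication.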